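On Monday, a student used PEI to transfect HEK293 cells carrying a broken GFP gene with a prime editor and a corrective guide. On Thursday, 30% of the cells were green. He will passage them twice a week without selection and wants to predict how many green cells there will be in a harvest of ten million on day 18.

The natural first calculation is 30% of ten million, or three million, since correction is inherited. That is probably too high. Green cells likely absorbed the most PEI and DNA, which sets them back even if correction costs nothing.

Suppose dark cells expand G-fold while green cells trail by d doublings. The populations become 0.7G and 0.3G/2^d, so the green share is 0.3/(0.3 + 0.7 × 2^d). For an illustrative d of 2, the harvest contains just under one million green cells.

Evidence for this decline is modest and toxicity is inferred, so he should measure every third day and multiply ten million by the settled fraction. To test the explanation, he should mix sorted, recovered green cells equally with dark cells, and separately with parental cells. Twelve days without drift would point toward delivery.

For a better yield, he can use a milder reagent or integrate a selectable editor. An integrated editor should use CAG, which can far outperform CMV. If editing is weak after a week's selection, he should examine expression before suspecting the guide.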